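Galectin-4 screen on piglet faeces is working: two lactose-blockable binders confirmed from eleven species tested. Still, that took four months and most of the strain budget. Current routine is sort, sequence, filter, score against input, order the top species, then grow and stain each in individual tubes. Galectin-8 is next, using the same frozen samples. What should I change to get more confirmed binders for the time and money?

I'd stop buying strains as the first validation step and culture binders directly from your samples. Glycans vary within species, so some of your nine failures may simply have been the wrong strain.

1. Test viability by plating one frozen aliquot. If recovery is poor, particularly without glycerol, use fresh faeces for isolation.
2. Titrate galectin-8, then sort with and without 100 mM lactose, using sucrose as a control. Among scored taxa, prioritise those that are reasonably abundant, enriched in several piglets and reduced by lactose. Check whether your two confirmed galectin-4 hits stood out on abundance and consistency.
3. Review what your filter discards, including in the galectin-4 data, since sorting can lift rare binders above the detection limit. Keep an unscored list of taxa undetected in the input but recurring in positives across piglets, demoting any at similar levels in reagent or sheath blanks. Even skin or environmental organisms may bind specifically. The yield is uncertain, so test just a few in pure culture, and use targeted qPCR on the faeces before claiming they came from the piglets.
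4. Plate positive cells on a rich anaerobic medium, MRS and MacConkey, adding conditions that suit your unscored candidates. Magnetic capture inside an anaerobic chamber is better for oxygen-sensitive organisms.
5. Grow 100 to 200 colonies in deep-well plates and stain in 96-well format, with and without lactose. Include a detection-only control and a known galectin-4 binding pair on each plate.
6. Identify only the positives, by MALDI-TOF or 16S sequencing, and confirm from independent cultures at two growth phases.

Start this week by testing galectin-8 on the eleven species you already own, and screen every new isolate with both galectins. Galectin-8's N-terminal domain binds sialylated and sulfated glycans tightly, so try 3′-sialyllactose before rejecting a lactose-resistant hit. Save purchases for strong candidates from either list that you cannot isolate.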